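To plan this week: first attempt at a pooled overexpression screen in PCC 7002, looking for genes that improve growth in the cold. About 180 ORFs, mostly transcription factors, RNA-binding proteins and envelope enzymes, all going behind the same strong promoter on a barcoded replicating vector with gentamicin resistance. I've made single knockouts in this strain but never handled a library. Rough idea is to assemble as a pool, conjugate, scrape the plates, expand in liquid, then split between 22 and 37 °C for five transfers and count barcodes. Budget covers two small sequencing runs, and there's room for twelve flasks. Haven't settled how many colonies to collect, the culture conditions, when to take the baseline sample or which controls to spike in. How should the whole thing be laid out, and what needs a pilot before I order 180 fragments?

I'll pilot conjugation yield, gentamicin dose and cold growth before ordering, using barcoded empty vector, a fluorescent reporter and five ORFs, including likely toxic ones. That should show colonies per mating, the lowest gentamicin dose that clears background, and whether the promoter works at 22 °C. If pooled assembly is skewed, I'll assemble individually and mix equally.

Strong selection may favor extra plasmid copies, so dosage-sensitive clones might tolerate only a tenth of the empty-vector dose and drop out. That's uncertain in 7002, so I'll test twofold dilutions to 1/32 alongside plasmid-free cells. Early growth can mislead, so I'll watch several transfers for lysis (blue supernatant), then use the lowest reliably selective dose for expansion and both arms.

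For the library, I'll design in two or three barcodes per ORF, avoiding a mapping run, and collect about 20,000 exconjugants, roughly 100 per ORF. Ten barcoded empty vectors and a few reporter constructs, together about 5% of the pool, will define neutral fitness and expression burden. After scraping, I'll expand briefly, check for donor carryover and freeze aliquots. The baseline is three pellets taken at the split.

I'll run six flasks per temperature, each with 30 ml A+ containing B12 and gentamicin, at about 100 µmol photons/m²/s with matched CO2, reducing light if the cold pilot bleaches. Five transfers from OD750 0.05 to 0.8 give 20 generations. Transfers go by density so both arms get equal doublings, with pellets saved each time.

Sequencing run one checks the plasmid and exconjugant pools for dropouts before selection. Run two covers baseline and transfers one, three and five. Hits must beat empty vector at 22 °C, and by more than at 37 °C, across barcodes. I'll rebuild the best in fresh cells to exclude background mutations.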